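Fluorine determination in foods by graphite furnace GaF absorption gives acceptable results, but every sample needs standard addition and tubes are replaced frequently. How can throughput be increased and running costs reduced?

The biggest saving is replacing standard additions with matrix-matched calibration, since fewer firings save both time and tubes.

- Dilute as far as your quantification limit allows, keeping gallium in generous excess to reduce interference.
- Scan the vaporization temperature and work just above the signal maximum, usually around 1300 °C. Extra heat can increase calcium and phosphate interference, making additions harder to drop.
- Group foods whose addition slopes under those conditions agree within about 10%, and calibrate each group in a pooled extract. Spike every tenth sample, reserving additions for foods outside 90 to 110% recovery.
- Extend tube life with a regularly renewed zirconium coating, minimal acid or fusion salts, and the shortest, coolest cleanout that prevents carryover.
- Inject smaller volumes to shorten drying.

Compare about 20 samples both ways before switching. If your preparation already yields dissolved fluoride at sufficient levels, an electrode with TISAB is cheaper for routine work, leaving the furnace for difficult samples.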